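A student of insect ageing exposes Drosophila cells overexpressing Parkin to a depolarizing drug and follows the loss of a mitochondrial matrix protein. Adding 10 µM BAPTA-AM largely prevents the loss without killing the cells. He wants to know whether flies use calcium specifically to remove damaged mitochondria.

Question 1. How can such retention arise?

Either mitophagy itself is inhibited or general autophagy has stalled. This BAPTA-AM dose can cause the latter, so retention cannot establish specificity.

Question 2. What should he measure next?

He should blot LC3-II with and without bafilomycin A1 (200 nM, about 2 h), normalize for loading, and subtract to obtain flux. He needs this for vehicle and 2.5, 5 and 10 µM, with and without depolarization.

Question 3. Which dose can support his idea?

Only one that inhibits clearance while flux remains near vehicle can. Fly cells may have no such window.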